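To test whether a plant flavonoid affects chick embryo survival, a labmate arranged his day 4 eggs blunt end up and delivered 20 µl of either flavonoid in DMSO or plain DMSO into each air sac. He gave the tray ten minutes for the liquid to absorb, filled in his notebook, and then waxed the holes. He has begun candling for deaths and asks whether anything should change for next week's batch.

Those ten minutes upright need to go. A day 4 embryo floats just under the air sac, where it probably encounters concentrated DMSO, and even brief standing reportedly adds deaths, including among controls. He should have wax ready, inject one egg, seal it and rest it on its side within seconds, leaving the notebook and the next egg until afterwards. Incubation should then continue horizontally. Dropping the soak alone would still leave the first eggs waiting for the last. The evidence is anecdotal, so he should check his revised handling with DMSO-only and uninjected eggs.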